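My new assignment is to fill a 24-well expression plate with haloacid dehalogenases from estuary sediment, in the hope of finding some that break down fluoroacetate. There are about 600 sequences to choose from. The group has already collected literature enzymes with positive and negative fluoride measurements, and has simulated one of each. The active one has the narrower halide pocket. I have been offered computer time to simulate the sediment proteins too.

Any two proteins will differ somewhat, so that pair can't give me a threshold. Across this family, pocket widths overlap between enzymes that defluorinate and those that don't, and filtering on width could lose good candidates. Could I use the tree instead? No, the activity isn't confined to its own clade. Even matching the catalytic residues misses contributions from elsewhere, especially the C-terminal stretch.

So I need something that learns from the whole chain, and the literature set supplies the labels. I'll put everything into one untrimmed, structure-aware alignment, turn the variable columns into one-hot features, and tune a 1,000-tree random forest by cross-validation. Near-twins would make it look too good, so I'll hide entire clusters and see how it compares with guessing from the closest assayed relative. If both are poor, diversity decides the plate.

If it works, about twenty wells go to assorted high scorers, ideally above 0.8, and the rest probe lower scores, since validation so far is slight. I'll assay fluoroacetate and chloroacetate side by side, confirm positives with pure enzyme by ion chromatography, and feed the answers back in.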